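The 30,000 × g pellet from an infected leaf extract is easily mistaken for waste. Yet host uptake compartments captured from it carry much more pathogen protein than those from a faster spin, probably because plant vesicles keep the coat used for capture as they reach larger compartments.

Worm biochemists face a related loss. Without detergent, even a gentle debris spin removes membranes and their proteins, so an abundant protein can look scarce in the liquid. In both cases, routine tidying removes the thing being sought. Users of our cell isolation service should bear this in mind.

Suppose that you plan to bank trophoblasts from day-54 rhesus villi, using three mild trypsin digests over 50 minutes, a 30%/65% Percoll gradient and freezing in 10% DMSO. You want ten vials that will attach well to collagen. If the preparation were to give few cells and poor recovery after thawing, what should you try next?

Start with what you would throw away, since a step that sorts cells by ease of release can reject the best ones. Your digests are the fraction conventionally saved, and the remaining villi are the neglected pellet. Unlike a pellet, they need further digestion before you can assess them. Blaming the freezing medium would leave those cells in the bin.

With this tissue, early cells are sparse and freeze poorly. Rounds 4–8 give many more, which freeze well and show little stroma after Percoll and plating, although the evidence comes from one laboratory.

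We recommend excluding rounds 1–3 and collecting five further 30-minute digests in 0.2% trypsin, agitated at 37 °C. Bring each to 10% serum, pool, filter and run your gradient. Plate a sample for 24 hours, and accept the bank if at least 90% of cells stain for cytokeratin 7 without vimentin.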